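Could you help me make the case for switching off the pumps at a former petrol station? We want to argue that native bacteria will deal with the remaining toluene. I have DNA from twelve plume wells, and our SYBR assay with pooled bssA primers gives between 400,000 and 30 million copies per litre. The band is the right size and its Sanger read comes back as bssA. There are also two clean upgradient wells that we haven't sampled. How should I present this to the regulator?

Your case depends on those copies really being bssA, so establish that before writing. Pooled primers can amplify unrelated genes, and SYBR adds them to the total. A gel won't separate products of similar size, while Sanger can show one recognisable sequence over a crowd of rare ones. Most of the distinct sequences in your tubes could be something else.

First, sample both upgradient wells and process them identically. Clean water can give apparent counts above the detection limit, so your lower values may be background.

Second, deep-sequence products from those wells and from high and low plume wells. Order every primer with adapters and mix them in your qPCR ratios. These two steps matter most, because there is too little evidence to predict the inflation at your site.

Third, merge and quality-filter the reads, cluster at about 97% identity, and search a general nucleotide database. A bssA-only collection cannot identify unrelated products.

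Fourth, shortlist clusters with at least 70% identity and coverage against known bssA. Read the annotations, since a strong hit may be another gene, and build a tree with verified references and a pyruvate formate lyase outgroup.

Fifth, label clusters target, off-target or unresolved. Work out each well's f, its target reads divided by all its quality-filtered reads, then repeat with unresolved reads counted as target. Multiply the count by both values. Purification and reamplification shift proportions, so present these as sensitivity checks only.

Sixth, see whether the plume still exceeds the adjusted background. If it doesn't, or f is low, redesign the primers from confirmed local sequences and measure again.

Even confirmed genes show only potential, so test for benzylsuccinates too, remembering that failing to find either does not rule out degradation. Any interim report should say "apparent copies, which non-specific amplification may have inflated". I wouldn't propose stopping the pumps on those numbers.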